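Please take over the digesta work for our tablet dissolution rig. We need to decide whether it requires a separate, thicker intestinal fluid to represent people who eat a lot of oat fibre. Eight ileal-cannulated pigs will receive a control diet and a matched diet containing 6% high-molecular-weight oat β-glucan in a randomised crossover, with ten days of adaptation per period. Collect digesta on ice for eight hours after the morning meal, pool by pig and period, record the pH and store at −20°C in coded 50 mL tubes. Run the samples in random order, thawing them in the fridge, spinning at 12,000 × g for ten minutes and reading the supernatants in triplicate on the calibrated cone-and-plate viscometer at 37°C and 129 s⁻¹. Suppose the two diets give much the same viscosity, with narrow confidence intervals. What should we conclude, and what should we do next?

Narrow intervals would tell me that the two sets of thawed supernatants really are alike. The crossover handles differences between pigs, ten days should be adequate against carryover, and coding, random order and calibration make measurement bias unlikely. My doubt is whether the liquid on the viscometer still contains what thickened the gut contents.

Some β-glucan will reach the cannula dissolved, and some will remain in swollen particles. Some may already have been cut into shorter chains in the pig, which would be a real reason for low viscosity. Ice should slow further breakdown, though enzymes get another opportunity during thawing. Freezing worries me more. As the tubes slowly freeze, the polymer becomes concentrated between ice crystals and can associate into aggregates or gel that won't redissolve in the fridge. Spinning at 12,000 × g would then send that material into the pellet, along with the swollen particles. Warming the supernatant to 37°C cannot bring it back, and a consistent loss would give me a very precise null.

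The reading at 129 s⁻¹ could shrink a difference further, because these fluids thin with shear and intestinal movement is generally much gentler. I doubt that alone would erase a large effect. I can't be sure that storage and spinning did either, but these data could not distinguish that from digesta that were never thicker.

So I would not yet rule out a separate fluid. While the pigs are still cannulated, I'll collect fresh digesta on both diets and split each sample, reading it immediately both whole and as supernatant, then again after the original freezing and spinning routine. I'll take those readings at 37°C across roughly 1 to 129 s⁻¹, using a vane for whole digesta. If fresh oat digesta are clearly thicker, I'll match a second fluid to them for the rig. If the diets still agree when fresh, one fluid will do.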